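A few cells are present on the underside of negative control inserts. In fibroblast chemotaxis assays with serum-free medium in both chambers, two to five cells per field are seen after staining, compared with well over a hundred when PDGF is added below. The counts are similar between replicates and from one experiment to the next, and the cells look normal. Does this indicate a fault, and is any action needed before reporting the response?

No, this is normal background, and no corrective action is needed. Fibroblasts move randomly even without an attractant, so a few cross the membrane in serum-free medium. A reproducible two to five cells per field, against well over a hundred with PDGF, indicates a low baseline and a response of at least twentyfold.

For the report:

1. Show the control counts alongside the PDGF counts, and state whether any background was subtracted.
2. Average the fields within each insert and then the replicate inserts, using independent experiments as the sample size.
3. Give absolute counts as the main result. Fold change is unstable with such a small denominator, since a shift from two to four control cells halves it.
4. State the pore size, coating, seeding number, incubation time, field area, and PDGF isoform and concentration.

The comparison supports reporting PDGF-stimulated migration as it stands. If the claim is specifically that movement is directional, include a condition with equal PDGF in both chambers, which separates chemotaxis from a general increase in motility. There is no reason to lengthen starvation or shorten the assay in pursuit of a zero background, as either could weaken the response.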